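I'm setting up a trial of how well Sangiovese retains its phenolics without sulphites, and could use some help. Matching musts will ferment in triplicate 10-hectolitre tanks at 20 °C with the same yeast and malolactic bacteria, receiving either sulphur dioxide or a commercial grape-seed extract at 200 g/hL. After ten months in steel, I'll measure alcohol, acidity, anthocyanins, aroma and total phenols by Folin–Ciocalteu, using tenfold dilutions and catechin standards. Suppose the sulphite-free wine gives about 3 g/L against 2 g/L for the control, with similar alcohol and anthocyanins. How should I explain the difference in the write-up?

Explain it as most likely the phenolics you added with the grape-seed extract. The result would not show that Sangiovese retains its own phenolics better without sulphites.

Your dose of 200 g/hL is 2 g/L, and seed extracts consist largely of catechins and proanthocyanidins, which respond strongly in the Folin–Ciocalteu assay. If the product is roughly 70 to 95% phenolics, you are adding about 1.4 to 1.9 g/L, with the exact catechin equivalent depending on the product. That exceeds the whole 1 g/L gap. Some will precipitate with proteins, bind to skins and lees, or oxidise, but only about half to two thirds needs to remain to account for the difference. The assay cannot distinguish those molecules from the grapes' own, so the native phenolics could be higher, unchanged or lower.

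Sulphur dioxide also reacts with the reagent, but it would raise the control's reading and so cannot explain the excess in the other wine. The similar anthocyanins are more informative, because seed extract supplies essentially none. They indicate that the two treatments left comparable amounts of pigment after ten months.

You could write: "Wine made with grape-seed extract contained more total phenols than the sulphited control (about 3 versus 2 g/L as catechin equivalents), consistent with the direct contribution of the extract. Alcohol and anthocyanin concentrations were similar."

Since you are still setting up, assay the extract at 2 g/L in model wine, and sample the tanks just before and after addition, at pressing and during storage. To test retention without sulphites, add triplicate tanks receiving neither additive and compare them with the sulphited control. A fourth treatment receiving both would let you separate the effects of extract and sulphur dioxide fully.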